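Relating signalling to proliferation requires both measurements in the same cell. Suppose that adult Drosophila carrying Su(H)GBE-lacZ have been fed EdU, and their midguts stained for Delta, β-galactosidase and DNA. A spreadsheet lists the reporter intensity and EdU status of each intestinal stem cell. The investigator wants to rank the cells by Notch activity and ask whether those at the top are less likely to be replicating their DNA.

Each intensity combines staining background with enzyme made in response to Notch. Enteroblasts signal strongly enough to activate Su(H)GBE-lacZ, but the low activity of stem cells leaves it at background. The proposed ranking would therefore mostly sort noise, and a lack of association with EdU would say nothing about Notch.

Repeat the labelling with E(spl)mβ-lacZ, which generally gives weak expression in stem cells and much stronger expression in enteroblasts. Select small Delta-positive cells, measure their means within eroded three-dimensional masks, and subtract the median of equivalent cells from reporter-free flies. Before ranking anything, confirm that adult-restricted Notch RNAi brings the stem cell signal close to background, using controls matched for temperature and reporter dosage. Check also that normal stem cells without a bright neighbour carry signal, since spillover could distort their order.

Only then relate the continuous values to EdU status. Interpret any association cautiously, because the reporter is not known to be linear, and stable β-galactosidase includes transcription that occurred before EdU feeding.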